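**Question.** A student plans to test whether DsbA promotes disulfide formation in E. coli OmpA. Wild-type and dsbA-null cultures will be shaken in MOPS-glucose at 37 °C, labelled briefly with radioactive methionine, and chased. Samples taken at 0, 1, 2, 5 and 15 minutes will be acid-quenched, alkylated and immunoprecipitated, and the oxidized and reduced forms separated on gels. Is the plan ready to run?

**Model answer.** Deleting one route to a product raises the possibility that another will conceal the loss. Concealment requires a measurement made after the slower route has caught up. That happens in steady-state trapping of aerated cultures, where most OmpA is old enough to have oxidized without DsbA.

This student, however, follows newly made molecules through their first minutes. Background oxidation takes about five minutes to convert half of them, so the mutant should lag clearly behind the wild type.

The plan is ready. Pulse-chase detects slowed oxidation in air, so shake the cultures as proposed and compare the strains' oxidized fractions at each time.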